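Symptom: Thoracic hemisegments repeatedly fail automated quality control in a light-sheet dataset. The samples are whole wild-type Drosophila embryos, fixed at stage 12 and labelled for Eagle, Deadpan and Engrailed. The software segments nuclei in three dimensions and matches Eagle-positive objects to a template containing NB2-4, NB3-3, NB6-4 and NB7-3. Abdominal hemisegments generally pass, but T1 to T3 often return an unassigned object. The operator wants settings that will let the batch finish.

Likely cause: The template is one cell short. Its four entries, which include the abdominal NB6-4 glioblast, omit a fifth Eagle-positive neuroblast found in the thorax. This cell, tentatively named NB3-4, occupies the expected coordinates of NB3-3. The software may therefore give it that label and reject the real NB3-3 beside it.

Remedy: Do not tighten thresholds to force a count of four. Label a new batch with Msh added, because the present channels cannot distinguish these neighbours. Have the classifier set aside Engrailed-positive NB6-4 and NB7-3, then call the remaining Msh-negative neuroblast NB3-3. Assign its Msh-positive medial neighbour as NB3-4 and the Msh-positive anterolateral cell as NB2-4. Set the expected thoracic count to five per hemisegment, or thirty per embryo, and flag counts of four for possible missed or merged nuclei.

Verification: The same embryo's abdomen should contain no neuroblast with both Eagle and Msh medial to NB3-3. How often all five thoracic cells are detectable has not been established, so base your acceptance rate on stacks you have annotated manually.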